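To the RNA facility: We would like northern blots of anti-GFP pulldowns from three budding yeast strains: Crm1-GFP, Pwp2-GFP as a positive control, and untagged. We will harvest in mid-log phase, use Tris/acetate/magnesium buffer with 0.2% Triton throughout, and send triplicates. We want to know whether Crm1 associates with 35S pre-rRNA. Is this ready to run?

Thank you for the details. You are relying on one complex to vouch for another's survival, although handling can part loose partners while sparing firm ones. On sucrose gradients, for instance, a small RNA can drop off ribosomes and appear free while the ribosome profile looks perfect.

Pwp2 could reassure you just as falsely. Your buffer suits such assembly factors but can leave Crm1 with no pre-rRNA above background, so you could dismiss a real 35S association.

Please change buffers first. Break cells in low-salt HEPES buffer, then mix 250 µl of extract with 500 µl of 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, plus protease and RNase inhibitors. Bind and wash with 0.2% NP-40. This recovers 35S, 27S and 20S without added Ran. The responsible ingredient is unknown, so adopt everything, and interpret a missing 35S only if the known pre-40S and pre-60S cargoes come down.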